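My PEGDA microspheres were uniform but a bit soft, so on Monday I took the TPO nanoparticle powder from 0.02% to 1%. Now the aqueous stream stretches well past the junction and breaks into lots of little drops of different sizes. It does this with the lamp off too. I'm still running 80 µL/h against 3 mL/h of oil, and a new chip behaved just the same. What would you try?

I'd go back to 0.02% powder and firm the spheres with a longer cure. Water-dispersible TPO is typically only 5 to 10% initiator, with the rest largely surfactant and other dispersing agents, so you also raised those fiftyfold. That has most likely lowered the interfacial tension enough for the oil to pull the stream into a jet. Your lamp and chip checks argue against curing at the junction or a damaged channel.

For a quick test, keep the 1% mixture and step the oil down from 3 mL/h to 1 and then 0.5, with the aqueous flow at 20 to 30 µL/h. Allow a few minutes at each setting. If the jet retreats and drips evenly, you can work there, although production will be slower and the size may differ. Running the old 0.02% recipe at your original settings will confirm that the oil and PEGDA haven't changed.

The original softness may well have come from oxygen inhibition, since the oil keeps feeding oxygen into the drops. Bubble nitrogen through the oil for 15 to 20 minutes before loading, and lengthen the illuminated tubing, because your fast oil flow leaves little time under the lamp. Start near 20 minutes of exposure, which takes about 1 mL of tubing at your flows. Also try giving some freshly collected spheres a second exposure under nitrogen. If they firm up, they were undercured. If extra light doesn't help, raise the PEGDA concentration or use a lower molecular weight.

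If they still undercure, compare 0.03, 0.05 and 0.1% powder, and keep the lowest that cures well. Watch the junction each time, since even 0.1% can cause jetting and the limit will depend on your chip and oil. If the mixture is cloudy or leaves sediment, aggregates could be adding to the irregularity, so make it fresh and disperse the powder in water before adding PEGDA. Filtering won't remove dissolved surfactant.

If none of those gives both uniform and firm spheres, switch to LAP at 0.2 to 0.5%. It dissolves without surfactant and cures at 365 or 405 nm, so your original flows should work with little adjustment. If you already have some, I'd try it before adding more powder.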